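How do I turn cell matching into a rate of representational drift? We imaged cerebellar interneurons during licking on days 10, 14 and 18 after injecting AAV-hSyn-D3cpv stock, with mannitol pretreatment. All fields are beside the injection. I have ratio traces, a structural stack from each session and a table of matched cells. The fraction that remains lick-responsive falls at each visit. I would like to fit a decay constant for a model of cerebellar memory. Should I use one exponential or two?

Either fit could mostly measure cell damage. Even with mannitol, interneurons in this preparation may be usable only until about day 12, so two of your sessions are suspect.

Inspect your stacks for beaded axons, swollen somata and missing cells. Flag recordings made within two to three days before those changes, and never score a vanished cell as having changed its tuning. A normal resting ratio does not clear a cell. If only day 10 remains, you cannot estimate drift.

For a new cohort, use the fact that the cells are bright by days 3–4. Keep the mannitol, fit headplates and train licking before injection, and allow three days of recovery. Take day 10 as the deadline and start by deadline − (sessions − 1) × spacing. Four daily sessions must begin by day 7, so days 6–9 work. Add a stack on day 12, then fit only unflagged recordings.

These limits are loosely established, so confirm them with pilot stacks every two to three days from day 3. Drift over weeks needs a preparation that you have shown lasts that long.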